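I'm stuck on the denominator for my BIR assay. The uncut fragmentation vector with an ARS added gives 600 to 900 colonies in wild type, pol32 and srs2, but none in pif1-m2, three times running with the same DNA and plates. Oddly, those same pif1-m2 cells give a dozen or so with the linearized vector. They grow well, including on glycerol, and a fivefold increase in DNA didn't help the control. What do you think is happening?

My best bet is the telomere seed in your control. A circle carrying one can give no transformants in pif1-m2, even though it needs no repair and works in wild type, pol32 and srs2. Pif1 acts on telomeric DNA, so the repeats may hinder plasmid establishment or maintenance, though the mechanism is uncertain. The linear colonies suggest that uptake and selection work, and more DNA would not rescue a maintenance problem. A low linear count is expected, since Pif1 is needed for efficient BIR.

I would consider these causes, in order:

- The seed is poorly tolerated in a circle without nuclear Pif1. Deleting it should restore colonies.
- The added ARS is marginal in this mutant, in which case a stronger one should help.
- The strain carries a second mutation or transforms badly, and the dozen colonies are background. An independent isolate should then behave differently.

Transform wild type and two pif1-m2 isolates with 100 ng of your control or a seed-free CEN/ARS plasmid with the same marker, such as pRS416 for URA3. Include a no-DNA plate, and incubate for five to seven days to catch microcolonies. If only your control fails, the construct is responsible. If both plasmids fail in just the original isolate, replace that strain.

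If the seed-free plasmid works, remeasure all four strains with it as the denominator. It may transform better even in wild type, lowering every ratio, so do not mix old and new values. Also check several linear transformants on a pulsed-field gel, because de novo telomere addition rises in pif1-m2 and can be mistaken for BIR.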